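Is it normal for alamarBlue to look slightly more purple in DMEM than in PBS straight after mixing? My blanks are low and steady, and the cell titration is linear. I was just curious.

Yes, that's normal. The phenol red in most DMEM adds a reddish tint to blue resazurin, so the mixture looks more purple than it does in colourless PBS. Real reduction would show up as a drift towards pink and rising fluorescence in the cell-free wells. With low, steady blanks and a linear titration, your assay is working well, so just keep making the blanks in the same medium as your samples.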